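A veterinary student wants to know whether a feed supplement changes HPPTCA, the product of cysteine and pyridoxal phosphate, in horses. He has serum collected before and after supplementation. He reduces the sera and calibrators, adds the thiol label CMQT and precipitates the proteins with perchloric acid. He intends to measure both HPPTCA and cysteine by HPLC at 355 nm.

**What should he do next?** He should keep every acidified tube at room temperature for five hours before spinning and injecting. Surplus CMQT labels HPPTCA slowly after acidification, so chilling and injecting at once would miss most of it.

**Can cysteine show when the tubes are ready?** No, its peak barely changes while HPPTCA's grows to a stable plateau.

**Will five hours suit horse serum?** That is uncertain, because the timing comes from one laboratory. He should inject one preparation hourly and again the next day, then work within the plateau.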